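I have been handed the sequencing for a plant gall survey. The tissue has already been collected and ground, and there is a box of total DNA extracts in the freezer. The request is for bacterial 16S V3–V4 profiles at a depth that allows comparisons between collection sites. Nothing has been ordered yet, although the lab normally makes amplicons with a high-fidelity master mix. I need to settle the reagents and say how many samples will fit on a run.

These extracts are largely plant DNA, and 341F/785R amplifies both organelles, so the routine protocol would leave me few bacterial reads.

1. I will align the primers with the host's chloroplast and mitochondrial small-subunit genes, then end the reverse primer at a conserved bacterial base where chloroplast differs. That should stall extension on chloroplast. Our master mix is the catch, because I expect its proofreading activity to excise the very base I depend on. My first order must therefore specify a phosphorothioate linkage between the two terminal 3′ bases. Non-proofreading Taq is my alternative.

2. I will screen the design against a reference database, requiring perfect matches over the last five positions. Nearly all Cyanobacteria may drop out, along with some Chloroflexi, Planctomycetes and Synergistetes. If they matter, or this host has no suitable difference, I need a different strategy.

3. I will adapt the NEBNext starting recipe to my enzyme. It uses adapter-bearing primers in one PCR, with 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, followed by gel purification.

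4. Because findings on editing disagree and mostly concern other templates, I need my own pilot. A few representative extracts will get both primer versions, and I will tally bacterial, chloroplast and mitochondrial reads, checking organelle calls against host sequences. Lingering chloroplast sends me back to the alignment, linkage and enzyme.

5. I will size the run using N = R × f / (D × s), where R is usable pairs, f is my lowest pilot bacterial fraction, D is the bacterial depth wanted and s allows for uneven pooling. Ten million pairs, f = 0.3, D = 30,000 and s = 1.5 would accommodate about 66 samples.

I can pencil in 30–90% bacteria only after the pilot shows chloroplast nearly gone. That range rests on little data from grapevine, and sparsely colonised tissue could fall below it. Mitochondria should account for most other reads, so I will consider blocking them if depth suffers.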